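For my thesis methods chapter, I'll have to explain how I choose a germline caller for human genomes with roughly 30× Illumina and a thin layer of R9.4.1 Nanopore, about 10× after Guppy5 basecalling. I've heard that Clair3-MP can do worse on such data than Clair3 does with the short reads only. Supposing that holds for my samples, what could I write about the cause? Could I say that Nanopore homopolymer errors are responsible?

A callset reflects the reads, the trained model and the workflow together. Moving from Clair3 to Clair3-MP changes all three, so comparing them won't let me single out homopolymer errors. I can be direct about the expected effect, which is roughly a tripling of error at my depths. I can't blame an unfamiliar coverage mix, since the joint model was trained on it.

If my data agree, I could write: "The joint pipeline as a whole is less accurate at this coverage. Sparse Nanopore reads probably contribute weakly supported candidates and contradictory indel alleles in homopolymers and short tandem repeats." Another caller might profit from those same reads.

Findings vary between labs, so that paragraph needs my own benchmark behind it. I'll downsample a held-out truth chromosome with matching chemistry to my depths, then call it jointly and with my best caller for each platform. For SNPs and indels separately, overall and in my target regions, I'll divide joint 1 − F1 by the best single-platform 1 − F1, resampling any near tie. I'll report those ratios and use Illumina alone unless they fall below one for the calls I need.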